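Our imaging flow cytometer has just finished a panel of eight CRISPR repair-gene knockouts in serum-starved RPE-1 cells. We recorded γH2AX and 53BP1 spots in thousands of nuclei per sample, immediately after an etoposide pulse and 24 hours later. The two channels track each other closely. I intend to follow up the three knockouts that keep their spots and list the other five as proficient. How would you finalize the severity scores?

Keep those five in the experiment. Both channels report one signaling pathway, and in some knockouts they may go dark while DNA stays broken. Imaging more nuclei cannot remove that bias.

Run neutral comets on all eight and the parental line, matching dose and times to the cytometry, in three or more independent experiments. Score severity as mean tail moment at 24 hours minus the vehicle value. Check conflicts by counting fragments in prematurely condensed chromosomes. How often spots mislead is unknown, so each knockout needs its own comparison.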